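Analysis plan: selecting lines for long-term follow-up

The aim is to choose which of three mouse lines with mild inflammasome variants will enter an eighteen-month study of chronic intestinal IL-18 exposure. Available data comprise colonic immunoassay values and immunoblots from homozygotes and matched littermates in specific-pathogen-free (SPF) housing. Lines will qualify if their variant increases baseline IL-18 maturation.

No line will be rejected on SPF data alone, because commensal-induced IL-18 can obscure mild variants despite littermate matching. Apparently negative lines will be rederived germ-free, where wild-type background should nearly vanish while variant-driven IL-18 may persist. Both genotypes from both housing conditions will be assayed together. We will estimate each mutant-minus-wild-type difference and test masking as the germ-free difference minus the SPF difference. Qualification requires a stronger cleaved band, and follow-up will include the housing that reveals it. Since supporting evidence is sparse, we will verify the wild-type decline in every line.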